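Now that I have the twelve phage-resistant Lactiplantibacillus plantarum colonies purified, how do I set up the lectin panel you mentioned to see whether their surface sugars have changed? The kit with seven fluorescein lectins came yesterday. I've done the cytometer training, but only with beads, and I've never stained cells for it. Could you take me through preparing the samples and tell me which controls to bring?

Stain with one lectin per well, since they share a fluorophore, and compare each mutant with the phage-sensitive parent. Start with a parent-only session, trying 2, 10 and 20 µg/mL of each lectin.

1. Grow all strains in the same batch of MRS to the same phase, ideally the one used for phage infection.
2. Prepare filtered 10 mM HEPES, 150 mM NaCl, pH 7.4, with 1 mM calcium chloride and 0.1 mM manganese chloride. Some lectins need these metals, which precipitate in PBS.
3. Wash twice at 5,000 g for 5 minutes, because sugars in MRS compete for binding. Adjust to OD600 0.1.
4. Mix 50 µL of cells with 50 µL of lectin at twice the final concentration. Leave for 30 minutes at room temperature in the dark.
5. Wash once, resuspend, and dilute to about a million cells per mL.
6. Run slowly with logarithmic axes and a side scatter threshold, probably lower than for your beads. Record 20,000 cells and compare median FITC signals.

Bring buffer alone, lectin without cells, each strain unstained, and the stained parent every time. For lectins that bind, include a control preincubated with the competing sugar on the kit sheet, such as 200 mM methyl mannoside for Con A. Baker's yeast makes a handy Con A positive.

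Expect several lectins to be negative throughout. If scatter jumps, check for clumping under the microscope and use less lectin. Confirm differences in three independent cultures, and follow up with a phage adsorption assay, since lectins can miss a receptor change.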